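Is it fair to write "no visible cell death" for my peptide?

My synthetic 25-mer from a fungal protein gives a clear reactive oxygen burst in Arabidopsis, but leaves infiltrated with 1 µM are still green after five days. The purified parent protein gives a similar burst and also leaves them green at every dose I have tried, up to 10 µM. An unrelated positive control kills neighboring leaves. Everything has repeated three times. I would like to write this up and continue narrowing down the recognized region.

Best answer: Yes, that description is fair. A nonlethal peptide deserves suspicion when its parent protein kills, because the segment might kill as a carrier fusion despite failing on its own. Your parent protein does not kill these plants either, so there is no lost activity to explain and no reason to build fusions. State the plant, dose and scoring day. Then keep trimming synthetic peptides in the luminol assay at 1 µM, retest negatives at 10 µM, and compare half-maximal concentrations to define the region needed for the burst.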